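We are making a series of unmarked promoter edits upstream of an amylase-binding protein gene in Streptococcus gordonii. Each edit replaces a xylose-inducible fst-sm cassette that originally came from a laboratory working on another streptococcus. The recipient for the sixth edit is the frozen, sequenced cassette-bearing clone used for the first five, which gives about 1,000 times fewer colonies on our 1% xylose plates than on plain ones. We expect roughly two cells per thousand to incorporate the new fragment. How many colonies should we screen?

Colonies on xylose come from two sources. Among N plated cells, about Nf have replaced the cassette, where f is the replacement frequency. About N/R keep it and grow anyway, where R is CFU/mL without inducer divided by CFU/mL with it. Dividing the edited colonies by the total gives p = f/(f + 1/R).

The chance that n colonies are all unedited is (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p).

This calculation misleads when R is borrowed from another host, locus or cassette variant, because one repressor residue can abolish selection in a close relative. Such a move calls for sequencing and comparing variants. Here, however, R belongs to the very clone being transformed, on the same plates. The cassette's origin no longer matters, and no comparison is needed.

With f = 0.002 and R = 1,000, p is about two thirds, so three colonies give at least a 95% chance of a hit. Transform as usual alongside a no-DNA control, pick three or a few more, confirm marker loss, and sequence the edit.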